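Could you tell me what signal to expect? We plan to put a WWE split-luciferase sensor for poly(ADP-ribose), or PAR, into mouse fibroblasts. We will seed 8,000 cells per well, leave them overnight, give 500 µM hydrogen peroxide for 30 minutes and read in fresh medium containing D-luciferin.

Your readout needs working machinery inside the treated cells. If a treatment weakens that machinery, a strong response looks feeble. Mice lacking alpha-synuclein can walk poorly after spinal injury despite having more surviving nerve fibres, probably because the dopamine drive needed to use them is weak.

Your cells might similarly contain plenty of PAR yet give little light, making a sound sensor seem broken. In osteosarcoma cells, the signal climbs from roughly 12.5 to 50 µM peroxide and then drops, perhaps because oxidation disturbs the luciferase reaction. I suspect that 500 µM overshoots in fibroblasts too.

To find out, double the dose stepwise from 3 to 200 µM, including cells with the matched nonbinding R163A sensor. Dimming in both lines indicates interference. Work on the ascending slope, where only the binding sensor brightens.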